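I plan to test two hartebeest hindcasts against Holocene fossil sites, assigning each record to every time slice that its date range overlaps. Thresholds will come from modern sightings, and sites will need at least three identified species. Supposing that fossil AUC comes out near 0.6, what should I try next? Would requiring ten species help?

Most people would blame dating uncertainty, and your assignment to overlapping slices only partly allows for it. But look also at the cleanup before scoring: when the chance of being discarded is tied to the thing measured, the remainder is skewed. Plant biologists who discard a medium-speed pellet from infected leaves can lose most of the vesicle cargo they could have captured, probably because it sits in larger compartments.

Your pellet is the species-poor sites. If they cluster in predicted-unsuitable country, a stricter rule strips out easy true negatives. Specificity, the true skill statistic and AUC can then fall while sensitivity and precision rise, although the evidence covers only one antelope.

So don't expect ten species to rescue AUC, and 0.6 is unsurprising for fossils anyway. Next, compare the shares of poor and rich absences predicted suitable. A higher share among rich ones means that specificity will drop. Then score both models at every minimum from one to ten, while both classes remain well represented, and ask whether their ranking holds.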